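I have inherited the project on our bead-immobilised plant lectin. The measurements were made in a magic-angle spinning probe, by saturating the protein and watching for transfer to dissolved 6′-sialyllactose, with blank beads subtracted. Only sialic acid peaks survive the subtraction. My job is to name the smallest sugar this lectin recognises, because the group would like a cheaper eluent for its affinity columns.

Saturation transfer reports only nonexchangeable protons within about 5 Å of protein protons, and spinning beads do not change that. Galactose could be held through its hydroxyls, with the nearby protons buried in overlap and even the linkage position showing nothing. I therefore cannot yet call sialic acid sufficient. Losing just 1.4 kcal/mol would weaken binding about tenfold.

I need three matched samples, containing 6′-sialyllactose, 3′-sialyllactose or 2-O-methyl-α-Neu5Ac at 2 mM, each with its own bead blank. I will calculate (Ioff − Ion)/Ioff from the off- and on-resonance intensities, leaving overlapped protons undetermined.

If all three bind, sialic acid suffices, although affinities may differ. If only my original binds, galactose and its linkage probably matter. Failure of just the isomer would suggest a clash, while failure of just the glycoside would suggest extra contacts that tolerate either linkage.

A blank will mean only that I detected no binding at 2 mM, and slowly released ligands can also look blank. I will check by competition before we order any eluent.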